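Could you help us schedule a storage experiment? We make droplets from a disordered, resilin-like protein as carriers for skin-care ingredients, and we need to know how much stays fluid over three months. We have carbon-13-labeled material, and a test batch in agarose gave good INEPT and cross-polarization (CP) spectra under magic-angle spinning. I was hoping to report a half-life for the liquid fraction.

Your CP signal comes from rigid segments, while INEPT comes from segments mobile enough for magnetization to survive the transfer delays. INEPT thus reflects both amount and motion. A droplet can acquire a solid shell while its INEPT lines grow stronger and narrower, probably because the protein inside tumbles faster. A half-life fitted to raw areas could then be meaningless. Here is what I would do.

1. Set separate expectations for the two signals. Let CP grow and level off, and let INEPT dip slightly before rising over weeks. This choice matters most.
2. Acquire both as soon as the rotor is packed, and keep alternating them for 48 hours. Your earliest spectra may already include solid, which can form within hours.
3. Estimate each initial slope independently. A mismatch may reflect protein moving at intermediate rates that neither experiment sees.
4. Return regularly for all three months, since INEPT can keep increasing after CP stops. Budget for about 10% variation between visits.
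5. At each visit, record integrals, linewidths, and any newly resolved J splittings. Measure proton and carbon T2, then calculate area ÷ exp(−tH/T2H − tC/T2C), with tH and tC the total transfer delays on each nucleus. Normalize to the first visit to estimate the relative mobile population. Quote a half-life only if these corrected values support one.
6. Store matching samples for microscopy and supernatant gels. Fragments would indicate cleavage, while vanishing droplets or a stronger full-length band would indicate dissolution. Either could also narrow the lines.
7. Keep the geometry consistent. A bulk layer may build solid more slowly, with little dip and a smaller late gain.

Results from different labs are mixed, and support for this pattern is limited, so check its presence, size, and timing in your carrier. It may be absent if your droplets harden all the way through or contain RNA that suppresses aging.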